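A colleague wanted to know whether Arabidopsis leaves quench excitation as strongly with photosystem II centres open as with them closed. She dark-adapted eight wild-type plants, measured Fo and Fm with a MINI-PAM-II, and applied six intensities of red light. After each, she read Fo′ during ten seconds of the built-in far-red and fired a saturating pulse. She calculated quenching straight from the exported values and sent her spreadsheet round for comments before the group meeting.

Her Fo was read with far-red off and her Fo′ with it on. On this model, the far-red source can nudge up the measuring-light intensity, so Fo′ rises without any change in the leaf. If the true drop from Fo is 4%, a 2% rise conceals about half of it. Open centres would then seem much less quenched than they are.

Her first task is to clip in an inert fluorescent standard, keep the experimental settings, and find g, the signal with far-red divided by the signal without it. Leaves are unsuitable because they respond to far-red themselves. A non-fluorescent blank will reveal any additive offset. Unless g is 1, she should divide every value collected under far-red by it.

Next she should take a constant photosystem I contribution off all values, either measured or varied around 30% of Fo. She can then compute NPQopen = (Fo/Fo′ − 1) × Fm/Fo and NPQclosed = Fm/Fm′ − 1. The Fm/Fo term is essential, as it multiplies the answer by five or more. Fo′ must be the measured value, because estimating it from Fm′ assumes the equality she is testing.

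She also needs to exclude relaxation during those ten seconds. From each trace she should extract F′ immediately before the pulse and Fm′ during it, adding runs with pulses every 30 seconds over five minutes of recovery. After the same corrections, she should regress Fm/F′ − 1 on NPQclosed. Centres must be almost fully and equally open, which excludes points under actinic light. Each leaf needs its own fit, since photoinhibition and state transitions can move the intercept from its expected Fm/Fo − 1.

The open reading comes first, by under a second, so relaxation cannot explain a slope below one. That slope should match her corrected NPQopen/NPQclosed. Roughly two-thirds is plausible for wild type, although the molecular reason is unsettled.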